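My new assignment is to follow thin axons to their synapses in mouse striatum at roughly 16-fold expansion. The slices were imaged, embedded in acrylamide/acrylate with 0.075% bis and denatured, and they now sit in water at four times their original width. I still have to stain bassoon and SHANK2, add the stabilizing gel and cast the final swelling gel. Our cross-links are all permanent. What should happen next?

Because this first gel is staying, I have to think about its leftover vinyl groups. Half-reacted bis is fixed to the mesh and survives any wash. If I simply polymerize more acrylamide inside it, I can stitch the meshes together and may restrict or warp their swelling.

So my first move is a bath with radicals but no monomer: 0.2% ammonium persulfate plus 0.2% TEMED in pure water, shaken gently at 37 °C for 2.5 hours. I will remove the initiator with two half-hour water washes, the first at 37 °C and the second on the bench.

Then I can stain, re-expand and cast the uncharged stabilizer, without which the ionic monomers would roughly halve the sample's width. That gel introduces fresh vinyl groups, so I must repeat the bath and washes before the final casting. I need to confirm that my fluorophores survive this.

Some protocols reach similar expansion without these baths, so I cannot promise a large gain. An adjacent slice will skip them, letting me compare scale, distortion and axon continuity. After scaling, bassoon and SHANK2 should sit about 150 nm apart.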